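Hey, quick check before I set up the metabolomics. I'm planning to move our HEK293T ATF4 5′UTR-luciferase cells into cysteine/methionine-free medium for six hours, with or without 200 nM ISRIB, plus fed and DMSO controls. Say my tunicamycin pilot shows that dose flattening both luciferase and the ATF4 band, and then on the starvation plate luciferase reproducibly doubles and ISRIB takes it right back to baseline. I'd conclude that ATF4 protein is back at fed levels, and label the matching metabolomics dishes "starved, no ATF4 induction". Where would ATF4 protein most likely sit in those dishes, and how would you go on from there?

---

Your tunicamycin pilot would show that the ISRIB is active and that reporter and protein agree during ER stress, so I'm not worried about the stock. ISRIB can be overwhelmed when eIF2α phosphorylation is high, but that alone should leave luciferase elevated too. The harder question is whether luciferase still tracks ATF4 without methionine and cysteine.

Every new chain needs methionine to start, and six hours without it should cut overall translation substantially. Your doubling is then the net result of preferential initiation and reduced capacity. If capacity fell to a quarter, for illustration, a reporter being made at the fed rate would still be favoured fourfold. Luciferase left over from before the switch blurs the baseline further.

Endogenous ATF4 also has inputs that the reporter lacks. Its mRNA can rise during amino acid starvation, and its protein normally turns over in under an hour through regulated degradation. Six hours spans many such lifetimes, so twice the message and half the degradation rate could give about four times the protein at the same translation rate per message. That would exceed your whole reporter response while being invisible to a 5′UTR construct. Reduced mTORC1 activity could pull ATF4 the other way, but there is no reason for these effects to cancel, and tunicamycin doesn't test their balance.

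My expectation, held with moderate confidence, is that ATF4 remains above fed levels in those dishes, possibly close to starvation alone. Label them "starved + ISRIB" and, before running the metabolomics, blot endogenous ATF4 in matched six-hour dishes from all four conditions. If the band really is at fed levels, your interpretation stands for that time point. If it persists, you would need ATF4 knockout or knockdown cells to get a starved condition without ATF4 induction.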